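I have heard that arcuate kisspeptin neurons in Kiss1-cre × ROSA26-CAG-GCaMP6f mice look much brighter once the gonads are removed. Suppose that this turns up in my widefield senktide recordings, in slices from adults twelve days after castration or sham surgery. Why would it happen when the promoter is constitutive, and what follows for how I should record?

In this preparation, castration does raise resting fluorescence severalfold, with no rise in baseline event frequency and no evident gain in GCaMP6f on a western blot. The cause is unsettled, as we can see by considering what a pixel measures.

Below saturation, its background-subtracted signal is approximately

F = k × P × N × b,

where k combines optics, exposure and gain, P is illumination power, N is the amount of indicator, and b is the average brightness per molecule, which rises with calcium.

A constitutive promoter gives us reason to expect similar N, but says nothing about b. More calcium between events could raise b, although showing that requires calibrated ratiometric or lifetime measurements. A bulk blot could also overlook a modest increase in N per cell.

The remedy is the same either way. If N × b triples, dividing P by three restores the baseline. Castrated tissue needs about that fraction of the sham setting, or much less.

Now let F0 be resting fluorescence and define ΔF/F0 = (F − F0)/F0. A peak then equals F0 × (1 + ΔF/F0). Castrated tissue starts higher and responds more strongly to 100 nM senktide, so sham settings may push it past the camera's limit. A baseline of 20,000 counts out of 65,535 leaves room for roughly a tripling. Finally, k, P and N cancel in ΔF/F0, but resting b remains, so any resting calcium difference would still bias the ratio.

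The procedure follows from these relations.

1. Image two or three mice per group at one setting that is unsaturated at rest. Compare background-subtracted fluorescence between events, then apply your strongest stimulus and inspect for clipping.
2. Retain one setting only if castrated peaks fit and sham signals comfortably exceed noise.
3. Otherwise, hold k constant and vary P per slice to match baseline histograms, with the 90th percentile below 20,000.
4. Log P and compare bleaching, since light doses now differ.
5. Report events as ΔF/F0, and measure resting brightness from an extra image of every slice at one common, nonsaturating setting.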